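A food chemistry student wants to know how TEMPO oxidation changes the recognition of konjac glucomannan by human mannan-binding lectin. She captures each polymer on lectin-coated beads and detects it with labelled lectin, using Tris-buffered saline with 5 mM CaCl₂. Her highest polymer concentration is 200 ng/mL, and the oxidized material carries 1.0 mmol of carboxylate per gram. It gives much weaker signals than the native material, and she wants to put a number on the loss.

**1. How do these signals arise?**

Capture and detection both require calcium-dependent binding, so each signal reflects the polymer and its buffer together. With this lectin, 5 mM calcium can understate the binding of oxidized mannan relative to native mannan. Whether glucomannan behaves similarly needs testing.

**2. Her carboxylate concentration is only 0.2 µM. Does that rule out a calcium effect?**

No, it rules out only depletion of bulk calcium. Local calcium association, charge screening or a change in chain conformation could still matter.

**3. What should she do?**

She should titrate both polymers at 5, 30 and 100 mM CaCl₂, holding each level through capture, washing and detection, with its own blanks. At each level, she calculates R, the oxidized concentration divided by the native concentration giving the same unsaturated, blank-corrected signal. If R falls while the native curve stays fixed, part of the loss depends on the buffer. She should report the whole series and quote R at the lowest level where it plateaus, adding levels if needed. Only that remainder is a loss calcium cannot reverse.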